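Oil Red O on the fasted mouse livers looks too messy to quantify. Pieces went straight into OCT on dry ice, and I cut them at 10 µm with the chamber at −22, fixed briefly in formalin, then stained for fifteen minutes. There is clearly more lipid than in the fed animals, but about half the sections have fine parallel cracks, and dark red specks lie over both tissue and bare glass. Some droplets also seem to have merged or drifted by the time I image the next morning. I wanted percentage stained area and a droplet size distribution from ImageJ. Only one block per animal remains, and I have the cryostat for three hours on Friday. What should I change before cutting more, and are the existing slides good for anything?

You most likely have three fixable problems: cutting too cold, dye precipitate, and droplets moving after mounting. The remaining blocks are probably fine.

1. Warm the cryostat to about −15. Parallel cracks usually mean brittle, overcooled liver. Give the blocks 30 minutes to equilibrate, ideally before your booking, and cut slowly at 8 to 10 µm with a fresh blade. If cracks persist, tighten the clamps, check the blade angle and try −12. Holes throughout the tissue would instead suggest freezing damage, which calls for chilled isopentane next time.

2. Make fresh stain, since specks on bare glass are precipitate. Mix three parts 0.5% stock in isopropanol with two parts water, stand for ten minutes, filter at 0.2 µm and use within two hours. Fix for ten minutes in formalin, rinse, dip in 60% isopropanol and stain for ten minutes in a covered jar. Dip again in 60% isopropanol and wash in water. If specks persist, try the propylene glycol formulation.

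3. Use aqueous mountant and let the coverslip settle under its own weight, because pressing out bubbles moves and merges droplets. Image within a couple of hours, staining in small batches containing both groups.

Before Friday, run a blank slide through the stain to check that it comes out clean. On the day, settle the cutting on spare liver if you can get some, then take six to eight slides per animal and store the extras unstained at −80. That lets you repeat the staining without the cryostat.

The existing slides support the qualitative finding of more lipid after fasting and are useful for building your ImageJ macro. Clean, intact fields may give a provisional percentage area, but droplet sizes are unreliable.

For the new set, keep exposure and threshold fixed, exclude vessel lumens and average about ten fields per mouse. Small droplets overlap at this thickness, so if watershed cannot separate them, use BODIPY 493/503 and confocal imaging on your spare slides.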